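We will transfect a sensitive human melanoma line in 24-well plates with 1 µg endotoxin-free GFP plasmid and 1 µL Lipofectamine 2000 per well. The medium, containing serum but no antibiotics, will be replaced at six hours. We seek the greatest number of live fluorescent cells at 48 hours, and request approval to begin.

Reviewers often query endotoxin, but your plasmid grade answers that. My concern is that delivery is treated as something cells receive passively. Cells respond to manipulation, and the response gets recorded as their own character. Merely sealing an electrode onto a cultured neuron, for instance, leaves some neighbours unusually excitable for minutes. Your complexes can provoke something permanent, caspase-dependent apoptosis, even in this medium. You could lose over half the cells and blame the line.

Please add the pan-caspase inhibitor Q-VD-OPh, which can substantially improve both survival and the fluorescent fraction. Apply 100 µM 20 minutes before the complexes, include it in the six-hour replacement, and maintain it until readout. Compare triplicates with matched DMSO by dye exclusion and fluorescence, counting floating cells along with attached ones.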